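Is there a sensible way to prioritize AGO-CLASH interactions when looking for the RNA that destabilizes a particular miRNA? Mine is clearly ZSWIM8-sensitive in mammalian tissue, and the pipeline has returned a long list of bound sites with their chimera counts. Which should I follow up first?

Chimera counts reflect expression, binding and ligation efficiency, so they predict degradation poorly. Triggers usually stand out through extensive 3′ pairing. Whatever their counts, keep perfectly seed-matched sites with at most seven straight mismatches after the seed and at least six straight pairs in the miRNA's final 13 nucleotides. Insist on positive vertebrate phyloP for both paired stretches. Begin with the site whose predicted binding energy to the miRNA's 3′ region alone is most negative. Labs have had uneven results, so benchmark this on known triggers in your dataset.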